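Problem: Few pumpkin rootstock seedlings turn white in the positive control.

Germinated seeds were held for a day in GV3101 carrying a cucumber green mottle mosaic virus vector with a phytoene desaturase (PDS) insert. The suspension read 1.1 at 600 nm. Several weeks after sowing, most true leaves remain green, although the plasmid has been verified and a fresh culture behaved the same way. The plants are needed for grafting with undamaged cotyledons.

Likely cause: The suspension is too concentrated for such a long exposure. Values around 1.0 come from leaf infiltration. In a day-long seed soak, silencing often peaks at less than half that density and can fall severalfold above the peak. Seedling stress and defence responses are possible explanations, but the mechanism is unknown. Adding bacteria is likely to make matters worse.

Remedy: Correct the density before changing anything else.

1. Culture the strain for about 24 hours at 28°C under antibiotic selection.
2. Collect the cells and resuspend them in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.
3. Dilute to OD600 0.4, using stock volume = final volume × 0.4 ÷ stock OD600. A 200 mL bath made from a stock at 1.6 needs 50 mL of stock and 150 mL of buffer.
4. Immerse germinated seeds for one day and sow them. Leave out vacuum, wounding, surfactant and antioxidants such as cysteine, since a simple soak can be sufficient.
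5. Treat other seeds with empty vector at the same density. Heavy, lengthy inoculation can produce pale tissue that passes for silencing.
6. Inspect true leaves from the second week onward. Melon takes about two weeks and bottle gourd about three, so establish the timing for your pumpkin.
7. Confirm knockdown by RT-qPCR in the tissue of interest at grafting age. The share of white plants does not show how strongly a transcript is reduced.

Fine-tuning: Although 0.4 works in pumpkin, it is not known to be the best value. For an untested cultivar, run replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0 with a fixed soak time and matching empty-vector controls. Record survival and adopt the density that returns the most usable silenced seedlings per seed treated. Consider harsher delivery only if that yield remains inadequate, and titrate again if you introduce it.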